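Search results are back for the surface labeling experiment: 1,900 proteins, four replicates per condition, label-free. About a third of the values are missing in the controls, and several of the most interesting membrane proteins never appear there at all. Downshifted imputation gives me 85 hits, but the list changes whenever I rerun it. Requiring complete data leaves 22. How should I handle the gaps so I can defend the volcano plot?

I'd build the volcano from measured values and show the proteins absent from controls in a separate panel. Absence is what you expect from real surface enrichment, so requiring complete data discards your best candidates, while random imputation gives them fold changes and p-values that partly reflect the draw.

1. Check missingness by sample. If one control accounts for most gaps, inspect that run. Also confirm that gaps concentrate at low intensity, as expected from a detection limit.

2. Remove decoys and contaminants, then keep proteins quantified in at least three of four replicates in either condition.

3. Log2 transform and normalize cautiously. If the controls are unlabeled, median normalization across all samples can erase real enrichment, so normalize within conditions or to stable background proteins.

4. Test proteins with at least two values in each group using limma, with an intensity trend and no imputation. Fix the thresholds beforehand, for example 5% Benjamini-Hochberg FDR and twofold enrichment.

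5. Put proteins with zero or one control value in the companion panel, showing labeled intensity and detection counts, and require at least two unique peptides. Report the reverse pattern too, since the number seen only in controls is a rough check on chance dropouts.

6. As a sensitivity analysis, repeat your downshifted imputation 100 times and report how often each protein passes. Those passing in, say, 90% of runs are stable to the draw. Fixing the seed alone only makes one arbitrary list reproducible.

If you need everything on one volcano, use proDA, which models intensity-dependent dropout without filling in values, and mark the proteins absent from controls with a different symbol. Their fold changes remain model dependent.

For your favorite hits, inspect the control chromatograms and check that the labeled identifications have MS/MS support beyond match between runs. Describe them as "not detected in controls," and validate a few by surface staining or blotting.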